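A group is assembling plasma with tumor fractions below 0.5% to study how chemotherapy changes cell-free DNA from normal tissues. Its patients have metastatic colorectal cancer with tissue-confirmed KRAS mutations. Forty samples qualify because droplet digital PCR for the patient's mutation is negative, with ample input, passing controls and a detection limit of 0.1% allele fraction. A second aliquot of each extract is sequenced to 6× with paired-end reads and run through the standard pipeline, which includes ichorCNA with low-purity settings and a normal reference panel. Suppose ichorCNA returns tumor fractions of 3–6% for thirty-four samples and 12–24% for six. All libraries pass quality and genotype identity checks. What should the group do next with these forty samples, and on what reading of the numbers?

All forty samples lack detectable KRAS mutation at 0.1% allele fraction. For a clonal heterozygous mutation, that implies a tumor fraction below roughly 0.2%. Even 3% tumor should give about 1.5% mutant alleles, so the disagreement is large. Ample input and passing controls make assay failure unlikely, while shared extracts and matching genotypes argue against swaps.

What ichorCNA measures is uneven coverage, which it explains as copy number change relative to normal references. At a few percent, those shifts are tiny. Chemotherapy may change which tissues release DNA and how it fragments, creating coverage differences that a normal panel doesn't remove. Sequencing to 6× reduces counting noise but leaves such bias, and low-purity settings can still fit it. Thirty-four results packed between 3% and 6% therefore look to me like the method's floor in this material.

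The six higher values are harder to dismiss. Stronger bias could produce them, but the PCR rule has its own weakness, since it assumes that whatever sheds tumor DNA carries the mutation found in tissue. In treated metastatic disease, a lineage lacking that mutation or a second cancer could be invisible to it. An abnormal blood clone could also supply real copy number changes. KRAS is usually early and retained, so I can't believe in escape across forty patients, but selecting negative samples would enrich for the exceptions.

Repeating the PCR wouldn't distinguish these explanations. Real gains and losses should, however, unbalance the parental haplotypes, whereas coverage bias should affect both alike.

I would keep the thirty-four as qualifying and hold out the six for one check, using the existing reads to test phased allelic imbalance across their called segments. Samples with matching imbalance should be excluded, and those clearly lacking the predicted imbalance restored. I am quite confident about the thirty-four. I suspect real abnormal DNA in at least some of the six, but am much less sure of that.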